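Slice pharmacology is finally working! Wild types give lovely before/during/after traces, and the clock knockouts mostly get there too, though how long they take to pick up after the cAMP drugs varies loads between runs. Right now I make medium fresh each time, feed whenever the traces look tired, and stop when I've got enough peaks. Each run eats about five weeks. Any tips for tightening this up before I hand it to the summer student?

I'd fix the feeding first. After MDL-12,330A or H-89, Bmal1 null SCN slices usually restart only after a second medium change, so feeding by eye may be setting your recovery times. For other knockouts or drugs, check whether past restarts followed feeds.

1. Change medium only on set days, at the same hour and with identical rinses: drug addition, washout and a second washout three to seven days later.
2. Make one batch of base medium per run, adding luciferin and drugs from frozen single-use aliquots.
3. Set recording windows in advance. Try a week for baseline, five days for drug and at least a week after the second washout.
4. Define recovery as repeated peaks, and log it after each washout, counting failures as results.
5. Include both genotypes and vehicle controls in every run, with the same changes.

Put this on one page with example traces, and have the student practise on wild types first.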